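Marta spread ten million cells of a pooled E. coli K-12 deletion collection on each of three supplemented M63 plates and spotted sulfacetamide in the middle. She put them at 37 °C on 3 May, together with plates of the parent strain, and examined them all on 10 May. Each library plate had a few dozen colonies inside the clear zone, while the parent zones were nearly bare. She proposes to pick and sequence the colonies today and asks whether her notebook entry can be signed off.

The dates show that these sulfonamide plates had seven days of incubation, which is the working endpoint for this drug class in E. coli on this medium. Sulfonamide screens go wrong when they are read at about 48 hours, because the lawn is then complete while resistant cells within the zone may still be too inhibited to see. Marta's colonies have had their week, so that objection does not apply. Her parent plates are equally old and nearly bare inside the zone, which argues against fading drug or spontaneous mutation as the main source of her colonies.

The entry can be signed off, and she should pick today as proposed. She can sequence up to about 48 colonies per plate and call any gene carried by at least two separate colonies. Each candidate should then be mixed 1:500 with the parent and put through the same assay for the same time. Finding the mutant in three or four of four colonies from the zone is strong confirmation. Her list may still omit essential genes and very small effects.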